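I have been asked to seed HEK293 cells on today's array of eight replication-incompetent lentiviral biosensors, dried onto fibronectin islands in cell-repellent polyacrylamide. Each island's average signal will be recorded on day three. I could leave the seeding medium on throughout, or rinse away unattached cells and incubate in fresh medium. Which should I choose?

Leftover cells colonising the gaps would be the obvious worry, but the repellent surface prevents that.

What concerns me more is applying force to something only just attached. Weakly anchored material moves, and later images don't say why. I remember that some cancer cells tear their fluorescent gelatin coating, probably by pulling, and the gaps get counted as digestion. Here the rinse might drag vector, or cells carrying it, next door. Island averages would blend sensors, and I could assign a response to the wrong one.

That mechanism is unproven, but the qualitative experience with these arrays is that rinsing, before seeding or after attachment, can worsen cross-contamination, while undisturbed vector largely stays put. I'll take the first option: cells straight onto the unrinsed print at about 40% confluence, 30 minutes motionless at room temperature, then into the incubator in the same medium.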